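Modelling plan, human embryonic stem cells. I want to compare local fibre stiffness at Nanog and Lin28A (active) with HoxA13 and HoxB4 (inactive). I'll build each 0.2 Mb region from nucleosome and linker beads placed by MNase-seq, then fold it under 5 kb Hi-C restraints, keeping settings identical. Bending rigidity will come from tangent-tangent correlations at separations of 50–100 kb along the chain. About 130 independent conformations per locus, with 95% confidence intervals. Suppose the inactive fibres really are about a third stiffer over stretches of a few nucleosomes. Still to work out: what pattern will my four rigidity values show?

The obvious expectation is two pairs, with HoxA13 and HoxB4 about a third above Nanog and Lin28A.

That requires the correlations to retain a memory of local stiffness where I measure them. At roughly 200 bp per nucleosome, 50–100 kb spans 250–500 nucleosomes. Even with a generous persistence length of 5 kb, the correlation at 50 kb would be about exp(−10), and a fibre a third stiffer would reach only about 0.0005. Neither is detectable with 130 conformations. Any measurable correlation out there will mainly reflect loops imposed by the Hi-C restraints.

Would another estimator help? Different formulas might reshuffle the ranking, but none can recover a signal that has already decayed. I need to fit the initial decay, over roughly one to ten nucleosomes, which I can do with the same conformations.

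As planned, then, the four values won't reliably split into active and inactive pairs. Expect unstable fits with wide intervals, or locus-specific differences due to folding, even though the inactive fibres really are stiffer.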